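Anyone comparing two proteins with a luciferase reporter would naturally assume that more expression gives a clearer answer. Yet by the next day, overexpressed variants of different potency can read the same, probably because the weaker catches up at a plateau.

Builders of bacterial sensors likewise make plenty of the activator BjaR to guarantee full induction. The surplus fires the reporter without inducer, narrowing the gap between off and on. In each case, generosity intended as insurance costs the assay its discrimination.

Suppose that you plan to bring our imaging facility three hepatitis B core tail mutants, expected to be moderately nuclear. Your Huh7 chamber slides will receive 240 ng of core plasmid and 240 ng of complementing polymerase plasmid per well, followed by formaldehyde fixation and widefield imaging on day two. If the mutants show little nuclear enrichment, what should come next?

We would first ask what you had added for insurance, since it may be compressing your differences. Polymerase occupies BjaR's position here, although its effect is its own: it tends to keep core cytoplasmic. Sharper optics would faithfully record the same misleading distribution. Nor is simply reading earlier a dependable fix, because wild-type core can itself be nuclear at early times.

Prepare new slides with polymerase plasmid below 20% of the core plasmid's mass. Try 30 ng with 240 ng of core and 210 ng of empty vector, and include wells without polymerase, as the limit is approximate. Establish your own wild-type baseline with the same dose, fixation time and antibody, and confirm comparable expression by Western blot before rebooking.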